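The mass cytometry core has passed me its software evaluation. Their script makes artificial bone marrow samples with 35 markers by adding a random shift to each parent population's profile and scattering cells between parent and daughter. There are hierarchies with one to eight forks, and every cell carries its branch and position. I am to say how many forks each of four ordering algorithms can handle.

First I must measure whether the marker values still form the tree on the labels. I'll build a nearest-neighbour graph for each sample and divide the number of edges between branches with no common fork by the total number of edges. I'll do that on the normalized markers and again in each algorithm's embedding. Contacts present throughout point to the script, while contacts peculiar to one embedding point to that projection. Since this ratio is only a heuristic, I'll look at branch-coloured plots beside it.

My worry is that a random shift can carry a daughter back towards an earlier population. Every added fork gives another chance of such a shortcut. Algorithms differ in how readily they follow shortcuts, so simply plotting accuracy against forks would mix two sources of difficulty.

I'll therefore graph the ratio against fork number, draw the main comparison from the range where it stays low, and list the remainder separately. Before quoting anyone a limit, I also want agreement from well-separated hierarchies made by a differently built generator, with cells per branch fixed.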